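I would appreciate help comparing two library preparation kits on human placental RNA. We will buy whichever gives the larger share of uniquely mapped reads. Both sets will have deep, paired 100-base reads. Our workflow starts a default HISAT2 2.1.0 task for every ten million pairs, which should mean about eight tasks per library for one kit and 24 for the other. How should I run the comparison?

Turn off the batching for this comparison, because it contributes to the score you are using to choose a kit. Across that range of task counts, some reads with several placements in a whole-library run come out as unique. The unique count gains 1–2%, while up to around a tenth of secondary alignments vanish. That could matter in a close contest, and it cannot be credited to better libraries or more accurate alignment. Overall alignment rate conceals it, moving by less than a tenth of a percentage point.

If you need to retain batching, test it first:

1. Choose a representative library from each kit and align it whole twice, to measure run-to-run noise.
2. Align it at its planned task count, using the same version, index, options and threads per task.
3. Compare unique reads, secondary alignments and positions, then see whether the margin between kits changes enough to affect your purchase.

This tells you whether batching affects the choice, without telling you which placements are right. Keep it if the choice holds, and otherwise rank the kits on whole-library alignments.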